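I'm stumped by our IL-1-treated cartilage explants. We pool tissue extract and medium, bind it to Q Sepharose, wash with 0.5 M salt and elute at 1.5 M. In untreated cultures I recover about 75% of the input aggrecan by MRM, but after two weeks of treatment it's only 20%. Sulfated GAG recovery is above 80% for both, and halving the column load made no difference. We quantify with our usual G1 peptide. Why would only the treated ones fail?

IL-1 induces aggrecanases that cut G1 away from the GAG-bearing region. Free G1 is counted in your input but leaves in the flow-through or 0.5 M wash, while the sulfated fragments still bind. Your 20% therefore probably reflects the share of G1 still attached to them.

1. Run the G1 assay on the desalted flow-through and wash, which should contain the missing signal.
2. Blot those fractions for NITEGE, and for the MMP neoepitope DIPEN, since MMPs can contribute by two weeks.
3. Quantify total G1 in unfractionated material, and add a G2 peptide to follow the bound fragments.

Next time, keep medium and tissue separate so that you can also measure release.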